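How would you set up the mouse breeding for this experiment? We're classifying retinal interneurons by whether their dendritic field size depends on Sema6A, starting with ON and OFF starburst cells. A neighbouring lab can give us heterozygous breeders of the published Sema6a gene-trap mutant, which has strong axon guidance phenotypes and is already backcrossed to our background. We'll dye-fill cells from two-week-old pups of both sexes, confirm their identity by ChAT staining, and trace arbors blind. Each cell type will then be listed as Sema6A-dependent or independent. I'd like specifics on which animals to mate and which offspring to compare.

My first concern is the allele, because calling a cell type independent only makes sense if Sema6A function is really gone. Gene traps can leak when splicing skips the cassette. Do the strong guidance phenotypes exclude that? They show only that Sema6A falls below what those axons need. The coding exons remain, and a less demanding cell type could grow normally on residual protein. You would then list it as independent, making a shared requirement look selective. Blind tracing and more pups couldn't expose that error.

I would therefore use a coding deletion instead of the neighbour's trap. Obtain a floxed Sema6a allele whose excision disrupts the coding sequence early, and mate carrier males to females with a germline driver such as Sox2-Cre. Backcross deletion carriers to your background, breeding out Cre, then intercross heterozygotes.

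Compare homozygous nulls with wild-type littermates at two weeks, each expected to be a quarter of the pups. Confirm protein loss by western blot with a validated antibody, and keep heterozygotes out of the control group. List a cell type as independent at this age only if its arbors stay normal in that verified null.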